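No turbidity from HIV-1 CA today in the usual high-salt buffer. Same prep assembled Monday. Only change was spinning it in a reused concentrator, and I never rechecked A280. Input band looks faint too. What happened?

Most likely you lost the protein in the concentrator and are now below the concentration needed for assembly. The faint input band points that way, and CA assembly depends so steeply on concentration that a twofold drop can abolish turbidity.

Keep the device and flow-through if you still have them. Mix the retentate, spin it for 10 minutes at top microfuge speed, and read A280 (1 mg/mL is about 1.3). Then run the supernatant, any pellet and the flow-through on a gel beside the original stock to separate these possibilities:

1. The membrane leaked or had the wrong cutoff. This is my bet, since used membranes can crack when they dry, and CA is only 25.6 kDa. The protein will be in the flow-through, and you can recover it with a new 10 kDa unit.

2. The protein precipitated or stuck to the membrane. You'll see a pellet, or little CA in any fraction. Rinse the membrane gently with 100 to 200 µL of storage buffer for 10 minutes, then clarify the rinse. Next time, mix between five-minute spins so that protein doesn't overconcentrate at the bottom.

3. Leftover rinse or storage liquid diluted it. The concentration will be low, but the total milligrams will add up. Exchange it into fresh buffer and reconcentrate.

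For the next run, get the stock to a measured 10 mg/mL or so in low salt, then assemble at Monday's final concentration. Typically, 2 to 6 mg/mL in 50 mM Tris pH 8 with 1 to 2 M NaCl turns cloudy within an hour at 37 °C, with the lower protein concentrations needing more salt. Test 20 µL first, beside some stock that never touched that concentrator.

If the recovered protein stays clear at the right concentration while the control assembles, assume it is damaged or contaminated and thaw a fresh aliquot.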